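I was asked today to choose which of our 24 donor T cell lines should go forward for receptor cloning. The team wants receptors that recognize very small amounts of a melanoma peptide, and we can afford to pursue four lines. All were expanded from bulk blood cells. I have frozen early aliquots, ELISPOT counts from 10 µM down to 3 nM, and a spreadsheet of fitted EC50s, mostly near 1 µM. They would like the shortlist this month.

My first thought is to sort by EC50, but we want the best clones within each line, and EC50 describes the bulk. If a tenth of the response had a 1 nM midpoint and the remainder 1 µM, the overall value would be about 0.8 µM. I would pass over exactly the line we need. Its sensitive cells would show as a low-dose tail, which one sigmoid smooths away and a 3 nM floor cuts short.

That means I need new plates. I will test every line at the same stage, ideally its first doubling, and confirm similar frequencies of specific cells. My doses will be 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM, going lower if pilot lines are still responding. To see a few percent of maximum, I will start with 30,000 cells per well in duplicate, plus several wells without peptide.

I am fixing the ranking rule now. Each line's endpoint is its lowest dose with raw counts at least twice background, about five excess spots, and positive wells at the preceding doses. Lines still positive at the bottom tie. If the team wants donor groups compared, I will use Mann–Whitney on those endpoints. EC50 goes in a secondary column.

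What could fool me? With unit slope, twice the response gives roughly half the endpoint at identical avidity. I must therefore check that backgrounds are comparable, look at the raw curves, and shortlist only lines whose tails remain after scaling to their own top response. I will retest the leading candidates and, if we have tetramer, find the lowest concentration staining twice as many cells as a control tetramer.

Support for this approach is slim, and our antigen may produce no tails. Either way, the isolated clones will need their own titrations, and for those EC50 will serve well.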